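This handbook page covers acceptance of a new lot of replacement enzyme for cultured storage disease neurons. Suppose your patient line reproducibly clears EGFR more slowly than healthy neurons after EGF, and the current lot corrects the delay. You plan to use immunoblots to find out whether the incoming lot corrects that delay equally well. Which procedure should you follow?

1. Run the usual EGFR chase, because it already detects the defect you want corrected. Adding the coxsackievirus and adenovirus receptor (CAR) matters when normal EGFR loss might conceal a defect, as in 2D homozygous L176F MPS VII neurons. Your line's delay is visible.
2. Include healthy, untreated, current-lot and incoming-lot cultures, with and without EGF, so both lots face the same controls.
3. Compare loading-corrected decay curves, since they measure the delay directly. If the controls behave and the lots agree, record EGFR rescue and accept the shipment.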